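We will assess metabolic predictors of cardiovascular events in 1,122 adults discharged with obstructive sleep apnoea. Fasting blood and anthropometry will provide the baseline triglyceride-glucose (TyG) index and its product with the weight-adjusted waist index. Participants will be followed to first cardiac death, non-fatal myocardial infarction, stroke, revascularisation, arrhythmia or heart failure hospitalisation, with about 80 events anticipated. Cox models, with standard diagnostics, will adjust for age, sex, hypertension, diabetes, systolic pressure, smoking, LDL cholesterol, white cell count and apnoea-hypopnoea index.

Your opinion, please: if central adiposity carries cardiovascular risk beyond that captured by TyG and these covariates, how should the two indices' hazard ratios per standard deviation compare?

TyG reflects insulin resistance, while the weight-adjusted waist index reflects central adiposity. Each typically varies by roughly 5 to 10% around its mean, so their product behaves much like an evenly weighted sum of the two. Expressing hazard ratios per standard deviation removes the difference in scale. If adiposity carries appreciable independent risk, the product captures information that TyG misses, although a very small contribution would bring no gain.

The composite includes arrhythmia and heart failure admission, which raises the question of whether softer events could drive the associations. Both indices, however, are tested against the same events in the same people, and central adiposity plausibly contributes to atherosclerotic events as well as these outcomes. The mix could affect the size of the gap, but gives little reason to expect a reversal. The conclusion will apply to the composite as defined.

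With about 80 events, each 95% confidence interval will span roughly a factor of 1.25 either side of the estimate. The intervals will probably overlap, and a modest advantage may not reach statistical significance.

On your assumption, and with TyG itself predicting risk, I expect both adjusted hazard ratios to exceed 1, with **the combined TyG and waist index showing the somewhat larger hazard ratio per standard deviation**.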